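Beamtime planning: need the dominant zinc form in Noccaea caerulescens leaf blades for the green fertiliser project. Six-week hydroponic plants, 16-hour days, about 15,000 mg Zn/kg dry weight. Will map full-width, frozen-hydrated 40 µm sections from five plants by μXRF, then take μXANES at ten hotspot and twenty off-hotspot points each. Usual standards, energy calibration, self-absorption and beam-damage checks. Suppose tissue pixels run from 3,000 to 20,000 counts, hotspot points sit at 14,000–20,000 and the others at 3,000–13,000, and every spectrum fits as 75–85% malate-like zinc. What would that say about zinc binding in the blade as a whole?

What I want is an average weighted by zinc, so the question is whether much of the metal could sit somewhere my spectra don't represent. Hotspots alone would mostly report on the loaded epidermal vacuoles, leaving the dimmer but bulkier mesophyll unaccounted for. But my other points reach down to 3,000 counts, the bottom of the tissue range, and the sections span the blade. Only the narrow interval between 13,000 and 14,000 is unsampled, and I have no reason to expect different chemistry there. If bright and dim tissue both give 75–85%, any weighting of them gives the same.

Could zinc have escaped or changed partners before measurement? Drying or chemical fixation would worry me, because vacuolar zinc could leach out or bind to walls. Frozen-hydrated sections keep the sap in place and largely stop that exchange, while the planned damage checks cover changes under the beam.

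A 40 µm section also superimposes walls, cytoplasm and vacuoles, so a small compartment with different ligands could be hidden within a pixel. Its zinc still contributes to the spectrum in proportion to its amount, though. At 15,000 mg/kg, a pool large enough to overturn the majority would be very hard to miss across 150 points in five plants. Wall-bound or histidine-bound zinc could comfortably belong to the remaining fraction.

The real limit is what the fitted component means. XANES distinguishes octahedral oxygen coordination from sulphur binding or tetrahedral phosphate much better than it separates malate from similar organic acids or hydrated zinc. Malate is chemically sensible in these acidic vacuoles, but I should keep the word “like” in the description.

I would read that outcome, with good confidence, as showing that roughly four-fifths of the zinc in these hydroponic blades is in a malate-like, oxygen-coordinated form, dominant in both zinc-rich and zinc-poor tissue. The amount varies considerably across the leaf while the binding changes little, and I'll go ahead with the sampling as planned.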